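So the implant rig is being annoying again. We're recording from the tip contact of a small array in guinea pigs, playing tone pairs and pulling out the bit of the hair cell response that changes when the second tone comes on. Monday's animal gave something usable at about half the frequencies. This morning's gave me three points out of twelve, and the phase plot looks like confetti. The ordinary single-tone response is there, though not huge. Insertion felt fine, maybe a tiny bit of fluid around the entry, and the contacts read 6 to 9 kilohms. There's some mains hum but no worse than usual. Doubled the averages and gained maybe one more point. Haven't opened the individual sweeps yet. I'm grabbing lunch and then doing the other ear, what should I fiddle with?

My bet is a weak signal leaving the difference in the noise, hence the confetti. Doubling averages only buys 3 dB.

- Open the sweeps first. Reject spikes, fix any clipping, and interleave conditions if there's drift.
- Wick the bulla dry, seal the entry with muscle, and check the earphone seal and level. If the single-tone response grows, you've found a culprit.
- Insert slowly while watching that response, and stop near its maximum.
- Try the probe at 60 to 70 dB SPL, with the second tone 15 to 20 dB higher.

Test one strong frequency first, subtracting two single-tone averages for your noise floor. If you can't clear it by 6 dB, try another contact or the round window, then settle for four well-averaged frequencies.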